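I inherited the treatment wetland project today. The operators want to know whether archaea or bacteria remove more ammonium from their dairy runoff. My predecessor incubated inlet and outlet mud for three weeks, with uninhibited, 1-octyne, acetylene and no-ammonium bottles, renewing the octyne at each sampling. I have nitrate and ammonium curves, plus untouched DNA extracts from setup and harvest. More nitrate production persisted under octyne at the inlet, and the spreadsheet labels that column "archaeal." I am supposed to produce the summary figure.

I can't keep that label yet. Even renewed octyne can leave sediment bacteria substantially active, so the inlet might simply be less well inhibited. Ignoring growth, the octyne-to-control ratio is a + f(1 − a), with a the archaeal share and f the surviving fraction of bacterial activity. I have one number and two unknowns.

The extracts come first. I'll measure bacterial and archaeal amoA in every treatment at both dates, with a separate comammox assay. If bacteria multiplied under octyne while nitrate rose, inhibition was incomplete, provided their growth requires ammonia oxidation.

In that case, I'll fit all treatments together for each mud, using literature priors. Each group oxidizes at f × maximum cellular rate × cell density × C/(K + C), where C is ammonium and K is half-saturation. Growth equals yield times that rate, minus decay. I'll fix f at one without inhibitor and zero with acetylene, estimate it for bacteria under octyne, and integrate the uninhibited rates for shares.

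Evidence for escape is indirect, so I'll also try several doses on fresh mud. Meanwhile, the column becomes "octyne-resistant nitrification, possibly including bacteria."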